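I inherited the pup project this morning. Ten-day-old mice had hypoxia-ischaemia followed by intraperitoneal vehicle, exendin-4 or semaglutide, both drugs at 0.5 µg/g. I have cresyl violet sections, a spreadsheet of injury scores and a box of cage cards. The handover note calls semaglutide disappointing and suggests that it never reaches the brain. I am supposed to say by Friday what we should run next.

Before I chase penetration, I need blood glucose. At this dose semaglutide can make injured pups hypoglycaemic within half an hour and keep them there for a day, while exendin-4 leaves glucose alone. Low glucose worsens brain injury and can kill, so a real benefit could have been cancelled.

Today I can count deaths from the cage cards. If dead pups were given the top score, I will also look at survivors alone.

Then I need fresh readings in all three groups, before injection and 30 minutes, 2 hours and 24 hours afterwards. Spare healthy pups won't do, because they may tolerate what injured ones cannot.

If glucose drops, I will propose vehicle and single semaglutide injections of 0.5 and 0.25 µg/g, each with and without oral glucose. I will start at 2 mg/g and remeasure to see whether that suffices. Protection at the original dose plus glucose, against vehicle plus glucose, would support masking. I need that comparison because the explanation is still unproven. Normal readings would send me to exposure, timing and power.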